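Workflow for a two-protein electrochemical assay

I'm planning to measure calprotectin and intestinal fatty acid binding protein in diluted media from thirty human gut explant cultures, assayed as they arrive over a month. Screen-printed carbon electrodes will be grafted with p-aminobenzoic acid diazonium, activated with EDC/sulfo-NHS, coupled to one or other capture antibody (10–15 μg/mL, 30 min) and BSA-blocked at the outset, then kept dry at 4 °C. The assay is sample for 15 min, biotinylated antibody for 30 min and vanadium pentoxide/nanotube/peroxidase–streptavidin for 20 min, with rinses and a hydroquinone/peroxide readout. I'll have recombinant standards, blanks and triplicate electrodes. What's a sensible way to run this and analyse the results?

Your electrodes will age while the cultures arrive, so I would first consider loss of antibody activity. A 20% sensitivity loss would make late samples read roughly 20% low against a linear first-day curve. However, covalent attachment, BSA and cold, dry storage favour stability, and standards run on equally old electrodes share any loss. Ageing then matters only if it becomes uneven or pushes samples below quantification, which is less likely over a month.

Capacity is the other consideration. A few square millimetres might carry roughly 10 fmol of active sites. Assuming a 5 μL drop, 1 ng/mL of fatty acid binding protein supplies about 0.3 fmol, whereas 100 ng/mL supplies over 30 fmol. Concentrated media could therefore saturate the surface, but your dilution step handles that. Proteins diffuse only about 0.4 mm in 15 minutes, so keep drop volume and timing constant, using a humid chamber.

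I would go ahead, storing the electrodes sealed with desiccant and warming them before opening. On each assay day, use that batch for standards in equally diluted culture medium, medium blanks, and low and high controls from single-use frozen aliquots. Collect media after a fixed culture interval, clarify them, and establish for each protein two dilutions that give agreeing results. Fit each day's curve, using a four-parameter logistic if it bends, and accept runs with controls within about 20% of target. Average the triplicates, correct for dilution and medium volume, and report release per milligram of tissue over that interval, grouping cultures by donor.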